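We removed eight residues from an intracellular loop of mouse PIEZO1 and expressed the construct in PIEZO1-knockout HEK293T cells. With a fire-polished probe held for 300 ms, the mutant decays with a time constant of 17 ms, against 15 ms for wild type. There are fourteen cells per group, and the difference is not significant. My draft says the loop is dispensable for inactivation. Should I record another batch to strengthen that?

Spend those recording days on pressure clamp. Your probe stays put, but the force fades as the cell yields, probably deactivating channels that would otherwise remain open. A serious defect could therefore hide behind 17 ms, however many cells you add.

Make cell-attached patches of both constructs at −60 mV in high potassium. Step suction for 500 ms in 5 mmHg increments to −80 mmHg, with recovery between sweeps. From three near-saturating steps, average the ratio of peak to final current. Wild type typically retains about a fifth of its peak, whereas an impaired mutant may retain half.

Then precede a −60 mmHg test with 500 ms at −20 mmHg, and divide its peak by an unconditioned one. This helps separate inactivation from patch adaptation. Both readouts must match wild type before you call inactivation normal.

Meanwhile, write that poke-evoked decay was not detectably changed and that the loop's role remains open. Other groups' results vary, so include a known impaired mutant in both assays to check how much your poking hides.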